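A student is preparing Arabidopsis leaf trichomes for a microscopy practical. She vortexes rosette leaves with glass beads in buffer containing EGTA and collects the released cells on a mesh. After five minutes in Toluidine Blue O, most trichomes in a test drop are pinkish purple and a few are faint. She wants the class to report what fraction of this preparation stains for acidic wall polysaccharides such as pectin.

Keep the five-minute stain and have the class score it as usual.

**1. When would five minutes be too short, and does that apply here?**

It is too short for Arabidopsis trichomes released by gentle stirring in chelator. Most are still pale at that point and need about an hour, probably because dye enters undamaged walls slowly. Reading them early can suggest pectin loss where pectin is present. This student vortexed her leaves with glass beads, and trichomes handled that way mostly stain within five minutes. Her test drop behaves accordingly, so she has no reason to add an hour to the practical.

**2. What should the class do at the bench?**

Wash the trichomes into phosphate-buffered saline and transfer 20 µL using a cut pipette tip. Add 20 µL of 0.02% (w/v) aqueous Toluidine Blue O, which gives a conventional final concentration of 0.01%. Wait five minutes, keeping the time the same for every sample. Rinse briefly if background color obscures the cells, then mount them in water or buffer. Under bright field, count pinkish purple, faint and clear trichomes separately. Divide the pinkish purple count by the total of all three to obtain the positive fraction, and report the isolation method and staining time beside it.

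**3. What can the students conclude from their counts?**

They can conclude that the pinkish purple walls contain acidic polysaccharides, consistent with pectin. The color does not measure how much is there, and it cannot exclude partial extraction by EGTA. Nor do a few faint cells establish that the preparation is depleted. That suspicion would require weak staining with both Ruthenium Red and prolonged Toluidine Blue O, followed by chemical confirmation. Nothing in this preparation calls for that investigation, so the class can go ahead and report its five-minute counts.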